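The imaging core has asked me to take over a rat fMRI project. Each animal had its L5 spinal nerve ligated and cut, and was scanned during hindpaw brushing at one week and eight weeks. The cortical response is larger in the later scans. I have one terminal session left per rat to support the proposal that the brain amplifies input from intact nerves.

I need to know which nerves feed that late signal. L5 can skirt its ligature through a barely visible strand, carrying sciatic impulses within a fortnight and reaching the paw in three to four weeks. A bigger response could therefore include restored input, which the scanner cannot distinguish. I'll scan, recut the stump and all outgrowth at the original lesion, and rescan. Afterward I'll check that sciatic stimulation fails to activate the L5 root. I can assign the remaining activation to spared nerves, though any decrease might partly reflect losing spontaneous L5 firing.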